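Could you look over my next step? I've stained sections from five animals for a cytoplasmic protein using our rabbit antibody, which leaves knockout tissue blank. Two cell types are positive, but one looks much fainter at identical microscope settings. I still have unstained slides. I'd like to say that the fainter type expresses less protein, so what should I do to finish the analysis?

Use those slides to confirm the difference with another antibody. Your knockout shows specificity, but your faint cells could still stain strongly with a different reagent.

Co-stain with a non-rabbit antibody, preferably against another part of the protein. Outline cells using an unrelated marker, subtract background, and calculate the ratio between types per animal for each antibody. Claim lower expression only if both ratios point the same way and their mismatch is small relative to the difference. Otherwise, report weaker labeling with your named antibody, explain that detection may account for it, and seek an antibody-free measurement.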